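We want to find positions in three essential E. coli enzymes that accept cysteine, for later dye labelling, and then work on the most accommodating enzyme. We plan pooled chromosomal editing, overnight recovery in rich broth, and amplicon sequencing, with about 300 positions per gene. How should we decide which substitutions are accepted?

Think about the gap between installing a change and living with it. A check made before a system is fully tested lets hidden failures through. Broken Arabidopsis chromosomes, for instance, can appear whole in the first meiotic division and only come apart in the second, so early scoring overrates repair.

Your recovered pools are that first look. Harmful cysteines can still be detectable, and each gene loses them at its own speed, so you could pick bad sites and favour the enzyme whose failures merely linger longest.

Passage the libraries for about 15 additional generations, transferring roughly 1,000 edited cells per variant. Sequence at 5, 10 and 15, and continue if any library is still shrinking in diversity. Accept substitutions that retain about ten reads or more at a shared endpoint where all three have stabilised.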